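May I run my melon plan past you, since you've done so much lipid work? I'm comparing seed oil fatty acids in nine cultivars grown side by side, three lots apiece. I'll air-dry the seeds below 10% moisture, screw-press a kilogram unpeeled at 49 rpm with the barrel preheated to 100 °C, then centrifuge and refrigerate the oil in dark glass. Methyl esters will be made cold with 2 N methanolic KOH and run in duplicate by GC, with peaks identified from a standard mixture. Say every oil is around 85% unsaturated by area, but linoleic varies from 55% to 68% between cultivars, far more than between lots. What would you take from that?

Let's put the 13-point spread on the board and see whether processing could produce it. Heat comes first, since linoleic acid oxidises faster than oleic. To turn 68% into 55% by destruction, we would have to lose about 40% of the linoleic acid, roughly one mole per kilogram of oil. The seed spends seconds to a few minutes in the hot barrel with little air. Even a peroxide value of 10 milliequivalents per kilogram represents only about five millimoles, some two hundred times too little. Such destruction would also raise saturates from 15% to about 21%, whereas we see steady total unsaturation.

Next, the press leaves oil in the cake, and hull content may make recovery differ between cultivars. But we are squeezing out a liquid of mixed triglycerides, which offers little means of separating linoleic from oleic chains. Hull and membrane lipids make up perhaps a few percent of the oil at most, so we might shift the profile by roughly a point, far short of thirteen.

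Finally, cold methanolic KOH converts glycerides but misses free fatty acids. In oil from sound, dried seed, these should be roughly 1–2% or less, with a composition broadly like the rest. Even if a 2% free fraction were entirely linoleic, omitting it would move our result by less than a point.

We can therefore take this as a real cultivar difference in seed oil composition under these growing conditions. All nine oils are highly unsaturated and dominated by linoleic acid, and the constant total implies that oleic most likely moves in the opposite direction, which your chromatograms will show directly. The high-linoleic cultivars offer more essential fatty acid, while the lower ones should tend to resist oxidation better. We would report the figures as percentages of total methyl ester area in pressed oil, bearing in mind that another site or season could shift them.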